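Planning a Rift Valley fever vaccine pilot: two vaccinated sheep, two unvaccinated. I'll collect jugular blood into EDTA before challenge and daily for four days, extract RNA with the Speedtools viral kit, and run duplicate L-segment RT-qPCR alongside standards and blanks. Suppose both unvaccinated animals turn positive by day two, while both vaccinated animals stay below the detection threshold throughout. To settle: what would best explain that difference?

Unvaccinated sheep normally become strongly viraemic within about one to three days, so the positive controls show that the challenge took and that daily sampling covers the right window.

Could blood components be hiding virus in the negatives? Haem and EDTA can inhibit PCR, and standards and blanks would not reveal that. However, the column washes remove most of these substances, and the unvaccinated animals' blood amplified after identical collection and extraction. Inhibition would have to mask a viraemia normally several logs above the detection limit, in both vaccinated sheep, over successive extractions, while sparing both controls. Vaccination gives blood no such property, so this is not a credible explanation.

Two animals per group cannot give a useful efficacy estimate, and negative blood does not exclude limited replication in tissues. The best explanation is that vaccine-induced immunity, most likely neutralising antibody, prevented viraemia or held it below the detection threshold for the four days sampled.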